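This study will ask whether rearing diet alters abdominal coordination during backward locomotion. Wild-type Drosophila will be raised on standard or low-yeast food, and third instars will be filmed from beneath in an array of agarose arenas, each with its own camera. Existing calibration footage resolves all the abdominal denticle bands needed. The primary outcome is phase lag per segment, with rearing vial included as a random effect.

Every larva will wear one dental floss filament tied around its thorax throughout recording, indenting the body without cutting it. This elicits bouts of 3–10 backward waves, whereas spontaneous or poke-evoked reversals supply too few cycles. Abdominal lags under constriction are not detectably different from those of isolated nervous systems. Because supporting evidence is sparse, we will pilot tightness and yield on both diets. For straight bouts of at least three waves, we will regress unwrapped A1–A7 phase on segment number and report the slopes as constriction-induced backward crawling.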